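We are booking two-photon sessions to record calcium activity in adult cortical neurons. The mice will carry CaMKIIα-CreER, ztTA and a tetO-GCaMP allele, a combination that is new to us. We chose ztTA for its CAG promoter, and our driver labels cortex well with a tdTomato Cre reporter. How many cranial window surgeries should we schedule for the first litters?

Fluorescence appears only after CreER excises the stop cassette, the converter makes tTA, and tTA activates GCaMP. Your reporter shows only that Cre works. Despite CAG, ztTA can leave tetO-APP silent under neuronal CreER, so your mice could be dark too. Before scheduling surgery, induce about four triples and stain sections for GFP beside untreated triples and known positive tissue. For new matings, start with ROSA-LNL-tTA, which does support APP expression. That ranking rests on limited evidence and may differ for GCaMP, so expand only a cross you have seen express.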